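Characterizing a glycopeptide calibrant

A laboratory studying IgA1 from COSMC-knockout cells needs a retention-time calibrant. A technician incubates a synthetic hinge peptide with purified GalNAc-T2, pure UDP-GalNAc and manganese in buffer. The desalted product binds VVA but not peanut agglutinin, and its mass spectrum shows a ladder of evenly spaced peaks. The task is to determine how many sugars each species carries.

Reporting possible core 1 here would confuse the calibrant with the cellular samples. Cells lacking COSMC keep the synthase C1GALT1 and may make traces of Gal-GalNAc that peanut agglutinin misses. Observations differ between laboratories, so check cell-derived material by searching for Hex1HexNAc1. This peptide, however, was glycosylated in a tube containing neither that synthase nor a galactose donor, and the ordinary Tn interpretation holds. Subtract the bare peptide mass from each neutral mass and divide by 203.0794 Da to obtain the number of GalNAc residues.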